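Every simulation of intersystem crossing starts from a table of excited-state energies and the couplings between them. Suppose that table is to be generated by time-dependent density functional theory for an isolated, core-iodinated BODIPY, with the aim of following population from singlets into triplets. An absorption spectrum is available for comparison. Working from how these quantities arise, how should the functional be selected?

Benchmark the iodine (n,π*) and C–I σ* states together with the bright singlets. The reason follows from what each quantity responds to.

Absorption intensity comes from transition dipoles, so fitting the visible spectrum tests local (π,π*) excitations. Singlet–triplet mixing instead has a first-order amplitude V/ΔE, where V is the spin–orbit coupling and ΔE is the energy gap. At planar geometries, V involving the iodine states is up to about 1,000 times that among the low (π,π*) states. Their energies therefore matter whether they become populated or merely lend coupling to lower states.

An (n,π*) excitation transfers charge from iodine to the ring, and too little exact exchange makes charge transfer too cheap. B3LYP consequently sets these states over 1 eV too low in these dyes, distorting ΔE while the spectrum still fits.

Calculate ten excited singlets and ten triplets with ADC(2) and each candidate, pair them by orbital character, and compare energies and couplings. M06-2X and Tamm–Dancoff BHLYP largely correct the energy error, though improved rates are not established. Begin the dynamics with Tamm–Dancoff BHLYP-D3 over S0–S6 and T1–T10.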